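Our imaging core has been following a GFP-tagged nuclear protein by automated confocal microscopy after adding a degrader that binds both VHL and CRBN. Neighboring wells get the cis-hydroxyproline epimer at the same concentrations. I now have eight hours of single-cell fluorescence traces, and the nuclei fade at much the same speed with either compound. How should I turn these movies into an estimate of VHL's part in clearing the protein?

Most people would start by subtracting the epimer's decay rate from the parent's and assigning the remainder to VHL. However, equal concentrations in the wells need not mean equal concentrations in the cells. The epimer may enter or persist better and, through its intact CRBN arm, clear the protein as fast or faster despite losing substantial help from VHL. Tracking more nuclei cannot remove that bias.

Put your effort into filming the parent in your reporter line and in matched VHL knockouts, preferably several clones. Normalize to vehicle and fit each dose to F(t) = 1 − Dmax × (1 − exp(−λt)), where F is the fraction remaining and Dmax is the maximal loss. Plot λ against dose, leaving out any hook region. A lower plateau or a rightward shift in the knockouts shows what VHL was supplying.

Alongside, run a CRBN tracer assay on both compounds, early and late in your imaging window. If lysed-cell IC50 values agree but IC50(live)/IC50(lysed) is smaller for the epimer, it probably has greater exposure. Little evidence exists on how common that is, so rely on your own measurement.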